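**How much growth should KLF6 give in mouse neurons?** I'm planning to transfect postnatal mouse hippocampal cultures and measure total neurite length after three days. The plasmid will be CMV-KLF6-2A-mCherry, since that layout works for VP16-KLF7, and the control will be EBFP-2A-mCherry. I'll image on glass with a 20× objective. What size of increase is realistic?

**Best answer:** Any forecast depends on a step you've carried over from another family member, namely joining the gene to its label. What is harmless to one protein may handicap the next, so the measured effect can fall well short of the gene's real one.

In rat cortical neurons, KLF6-2A-mCherry can lose most of the growth effect of plain KLF6, despite the success of VP16-KLF7 in that design. The evidence is narrow and the cause unknown, so I can only suspect the same in mouse hippocampus, and can't give you a number. If it carries over, you'll see little gain and may wrongly blame the species or cell type.

Make untagged KLF6, with its stop codon, your main condition. Label cells with a separate EGFP plasmid at one part to four parts KLF6 or EBFP, keep total DNA equal, and check co-expression by staining. If you still want the linked version, run it alongside. Provided untagged KLF6 increases growth, calculate (linked − control)/(untagged − control) from the mean lengths, and adopt the linked plasmid only if the answer is near one.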